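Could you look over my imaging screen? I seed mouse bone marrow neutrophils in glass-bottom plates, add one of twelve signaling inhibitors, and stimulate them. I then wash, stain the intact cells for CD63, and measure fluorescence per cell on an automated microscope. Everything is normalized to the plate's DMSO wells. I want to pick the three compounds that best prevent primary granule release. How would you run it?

Collect the medium before washing, and choose your three by its myeloperoxidase content, measured by ELISA. Your microscope also sees CD63 delivered by other vesicles. Depending on the pathway blocked, roughly half the signal may persist after cargo release stops. Evidence for this is limited, so compare both readouts.

Add unstimulated wells for every inhibitor, because disturbing kinases can dim resting CD63. Score inhibition as 100 × (1 − inhibitor response / DMSO response), with each response measured above its own baseline. Average at least three independent preparations, leaving out toxic compounds.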